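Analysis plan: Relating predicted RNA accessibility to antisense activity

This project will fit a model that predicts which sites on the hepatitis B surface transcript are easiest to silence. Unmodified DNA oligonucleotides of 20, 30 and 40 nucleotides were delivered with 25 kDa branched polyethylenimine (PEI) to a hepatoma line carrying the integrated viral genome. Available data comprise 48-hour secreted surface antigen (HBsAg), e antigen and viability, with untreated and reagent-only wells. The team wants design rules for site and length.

Model fitting will wait until each length has its own baseline. Branched PEI complexed with 30 to 40 nucleotides of DNA can cut HBsAg by half or somewhat more without targeting, while the effect at 20 nucleotides depends on dose. A model trained on reductions from untreated wells could therefore learn that longer sequences silence better even if none silences at all. Reagent-only, DNA-only and plasmid controls cannot detect this, and normal viability and e antigen do not exclude it.

The panel will be rerun with non-targeting complexes at every length and dose, keeping backbone, strandedness and PEI-to-DNA mass ratio the same. Baselines will be measured directly because their expected sizes are not widely established.

The response variable will be 1 − T/C, with T the candidate's HBsAg and C that of its matched control. Since this presumes multiplicative effects, both will also be tabulated against untreated wells.

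A design rule will be accepted only if representative candidates reduce target RNA relative to their controls and remain active in a second carrier with verified uptake.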